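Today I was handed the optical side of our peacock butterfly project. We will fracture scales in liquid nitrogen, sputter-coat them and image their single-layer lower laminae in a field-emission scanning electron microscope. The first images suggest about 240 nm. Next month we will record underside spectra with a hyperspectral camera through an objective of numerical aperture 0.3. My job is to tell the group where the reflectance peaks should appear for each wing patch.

I need more than the textbook film equation. Real laminae tend to show peaks and troughs 40–80 nm to the red of it, behaving as if they had an extra 20–25 nm of chitin. Using electrons and a camera gives me no reason to assume we escape that.

First I need sound thicknesses. At each site I will rock the stage to where the upper face disappears and the lower appears, leaving at most about 5° of tilt. I want at least a dozen readings from three scales per patch, with separate sets for cover and ground scales.

Next I will compute the ideal spectrum, whose maxima are λ = 2nd·cosθ/(m + ½). Here d is thickness, n is 1.56, θ is the angle inside the film and m is an integer. I will average across my readings and our illumination cone. At 240 nm, the visible peak is 499 nm, or about 495 nm with our objective.

Then comes the adjustment that dwarfs the others. Adding 40–80 nm gives 535–575 nm, and that is the range I will circulate. Anyone fitting thickness from the camera data should expect around 260–265 nm.

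Could better technique remove the gap? Leftover tilt is worth only about a nanometer, and deducting the sputtered metal makes matters worse. Nobody knows the cause, and I cannot justify raising the index to 1.75.

The correction comes largely from one setup, and other groups have had mixed results, so I must test it here. I will pair images and spectra from thin, medium and thick laminae, fit a single wavelength offset, and try it on reserved specimens. Scattered offsets or wrong shapes will need investigating, including a look for pigment under index-matched oil.

I will stay within 90–260 nm thickness and 400–700 nm wavelength, flag strongly tapered laminae, and make no promises about ridges, multilayers or intact wings.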